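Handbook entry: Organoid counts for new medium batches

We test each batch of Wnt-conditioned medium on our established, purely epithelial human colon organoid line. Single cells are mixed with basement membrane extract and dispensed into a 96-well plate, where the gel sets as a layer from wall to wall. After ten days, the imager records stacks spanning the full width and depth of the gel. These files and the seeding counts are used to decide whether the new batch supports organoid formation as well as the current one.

These counts arise as embedded cells divide into organoids, which the imager records throughout the gel. Counting only the matrix can fail when a small dome is surrounded by bare floor. In adult pheochromocytoma cultures, for example, cells can migrate onto that floor and form organoids there while the interior contracts into a misleading dense cluster. Here the gel reaches the wall, leaving no surrounding floor to overlook, so use the standard count.

1. Check that each stack is in focus through the gel, because blurred organoids may escape detection.
2. Apply the same size threshold to both batches, so that the definition of an organoid cannot favour either.
3. Count each object once across adjacent planes, since a large organoid appears in several slices.
4. Divide the count by the viable cells seeded, which allows for differences in input.
5. Compare replicate wells against the current batch on the same plate, because passage condition affects growth. Accept the new batch if it meets the usual criterion. No additional imaging area or collection fraction is needed.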